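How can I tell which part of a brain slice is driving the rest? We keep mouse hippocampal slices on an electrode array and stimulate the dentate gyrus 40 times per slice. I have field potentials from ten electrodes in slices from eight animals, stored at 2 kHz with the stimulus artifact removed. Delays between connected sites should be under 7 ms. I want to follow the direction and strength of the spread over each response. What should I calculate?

Most people would start by feeding all 40 sweeps into one General Linear Kalman Filter and leaving the adaptation constants at 0.02. The filter is a sensible choice, but at 2 kHz that combination can overfit. The coefficients follow random fluctuations, false links accumulate across the lags, and the actual driver may look no stronger than its neighbors. The model can still match your voltages closely, so the mistake is easy to miss.

The important change is to give each sweep its own fit and average the connectivity from those fits. You get a more dependable network at the price of somewhat later peaks.

Use 14 lags, since 0.007 s × 2000 Hz = 14, or slightly more if order selection criteria disagree. Start both constants, which govern coefficient drift and noise covariance updates, at 0.02 to 0.05. Filter a sweep to obtain the matrices A_r(t), one per lag r, and build A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Then calculate |A_kj|² / Σ_m |A_km|², the squared partial directed coherence from electrode j to electrode k. Do that for all sweeps, and take the mean over sweeps and your chosen band.

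Your preparation offers a useful test, because the dentate should lead early on. Add up each electrode's outgoing influence, find the dentate peak, and subtract the best competitor's total at that moment. Bootstrap this margin across animals and see whether the 95% interval stays above zero. CA3 should also receive more than an equally distant electrode off the pathway, at a believable latency. The suggested numbers are not established for slices, so vary the order and constants a little and see whether the answer holds.

If you need a joint fit for timing, downsample with antialiasing to about 500 Hz and use four lags. Lowering the order alone is unlikely to help. Constants near 0.001 at the full rate are a less tested option, and they give up the speed advantage.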